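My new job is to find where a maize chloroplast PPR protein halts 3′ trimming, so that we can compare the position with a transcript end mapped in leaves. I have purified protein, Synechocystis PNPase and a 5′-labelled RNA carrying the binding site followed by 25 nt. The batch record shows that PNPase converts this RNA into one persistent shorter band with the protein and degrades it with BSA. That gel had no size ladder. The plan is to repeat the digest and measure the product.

Is there any reason to remove the tail? A tail causes trouble when PNPase engages on it and then runs through the bound site, apparently by displacing the protein. With an untested protein, I would therefore begin with an RNA ending 0–1 nt after the site and measure how much stayed intact. But the batch record shows that this protein stops this enzyme on this very RNA. It is a proven barrier, and I need the tail, because a flush end cannot reveal a boundary. I will proceed as planned.

1. I will keep the existing substrate, with its 5′ label and 3′ hydroxyl.
2. As a starting point, I will incubate trace RNA with about 1 µg of protein in 15 µL for 20 minutes on ice.
3. I will digest with 0.2 µg of PNPase for 30 minutes at 25°C, with magnesium and phosphate at 2 mM each.
4. Alongside, I will run untreated RNA, a protein-only sample to expose contaminating nucleases, and a digest with BSA replacing the protein. I will also include several protein doses and a nonbinding RNA of similar length and composition.
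5. I will stop the reactions and separate them on a denaturing sequencing gel beside RNA markers with matching end chemistry.
6. Since the label marks the 5′ end, the product's length gives the stopping position directly. I will compare that position with the end mapped in leaves.

Stalling has not been uniform across labs and proteins, so I will check that the band returns in my hands, requires both protein and PNPase, and strengthens with protein dose. A matching position would be consistent with the protein defining that transcript end, although showing that it stabilizes the RNA in leaves would take evidence from the plant itself.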